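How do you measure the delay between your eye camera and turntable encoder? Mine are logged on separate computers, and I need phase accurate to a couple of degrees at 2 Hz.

I would record a shared signal on both computers, then check the result with an artificial eye. At 2 Hz, two degrees is only 2.8 ms, so aim for 1 ms or better. Computer clocks are not dependable enough, and they drift, so synchronise every recording.

- If the camera has an exposure or strobe output, wire it into the acquisition device that records the encoder, sampling at 5 kHz or more. Assign each frame the midpoint of its exposure. Start acquisition before the camera, and compare pulse and frame counts to catch dropped frames.
- If it has no such output, put an infrared LED in a corner of the image and record its drive signal alongside the encoder. Flash it at irregular intervals, roughly once a second, throughout the run. Match the transitions and fit a straight line between the two clocks to obtain offset and drift. One flash is only accurate to about a frame, but many, unsynchronised to the frame rate, average to much better.
- If you only get tracker coordinates, have the LED produce a reflection that the tracker reports, or send the same pulses to a digital input on each computer. The latter aligns the clocks but leaves camera latency unmeasured.

To measure the remaining delay, let the camera ride on the table while viewing an artificial pupil fixed to the room, using small oscillations. If the camera is stationary, put the target on the table instead. The true phase is then 0 or 180 degrees. Record at 0.5, 1, 2 and, if possible, 4 Hz, and run your normal analysis. Phase error should be linear with frequency, and its slope in degrees per hertz, divided by 360, gives the delay in seconds. Curvature suggests filtering or mechanical flex.

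Use zero-phase filters and central differences on both signals, because a simple two-point derivative shifts timing by half a frame, which is 3.6 degrees at 2 Hz and 100 frames per second. Repeat the test whenever exposure, frame rate or software changes.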